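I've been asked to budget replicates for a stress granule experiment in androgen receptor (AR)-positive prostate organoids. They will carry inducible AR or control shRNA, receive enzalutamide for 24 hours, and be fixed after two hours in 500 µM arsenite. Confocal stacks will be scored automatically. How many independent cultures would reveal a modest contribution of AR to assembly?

Before calculating power, I should ask whether this endpoint can move, since it comes after long, intense stimulation. Once output is at its limit, a good deal of the underlying activity can go missing unnoticed. Bacterial sensor kinases show this: badly weakened mutants can still drive a full reporter response, and replication cannot uncover the difference.

My granule score would be that reporter, with AR's support as the hidden activity. I suspect I would buy a very precise zero and call AR irrelevant.

The guide I have comes from a prostate cell line. There, enzalutamide makes 20 µM arsenite sufficient for granules, though neither works alone. Knockdown merely slows assembly, showing at 30–60 minutes and fading by 75. Doses above about 100 µM erase the effect, probably by overwhelming a supporting role.

Organoids may respond differently, so the first cultures go to a pilot of 0, 10, 20, 50 and 100 µM, with enzalutamide or vehicle. I want the lowest dose that gives clear granules with drug while vehicle stays at background. Then I'll compare shRNAs at 30, 60 and 75 minutes, shifting those times if controls assemble slowly, and calculate replicates from the variation at the early points.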